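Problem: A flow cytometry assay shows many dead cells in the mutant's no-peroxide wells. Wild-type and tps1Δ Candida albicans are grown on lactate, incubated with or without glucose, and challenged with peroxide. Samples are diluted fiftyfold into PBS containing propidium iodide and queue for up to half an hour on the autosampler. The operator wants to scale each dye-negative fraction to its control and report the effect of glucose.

Action: Validate the sample buffer before scaling anything. The mutant loses viability in PBS, seemingly from hypoosmotic shock, so cells may be dying in the queue. Injured or glucose-fed cells may die at different rates, which scaling cannot remove and which could invert the result.

Split every strain and treatment among PBS, fresh medium and 1 M sorbitol. Read immediately and after half an hour, comparing live-cell recovery with medium. Plate portions too, because dye exclusion need not track colony formation. If PBS losses differ between samples, reacquire everything promptly in a diluent that passes, trying sorbitol first.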